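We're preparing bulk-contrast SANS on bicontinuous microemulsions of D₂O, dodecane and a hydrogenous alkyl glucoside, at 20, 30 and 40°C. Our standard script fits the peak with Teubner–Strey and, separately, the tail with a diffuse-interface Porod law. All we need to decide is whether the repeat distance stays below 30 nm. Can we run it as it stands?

Your tail fit does presuppose a shape for the interface, and anything absent from a presupposed shape leaks into the fitted values. With sugar surfactants, the headgroups probably scatter as an extra layer, so roughness can be underestimated and interfacial area overestimated. That may well happen in your samples.

To mislead you, though, the error would have to reach the number on which you decide. Your repeat distance comes from a separate fit to the peak, which uses neither roughness nor area.

So yes, run the script unchanged. Reduce the data as usual, take the Teubner–Strey period at each temperature, and compare it and its uncertainty with your 30 nm limit.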